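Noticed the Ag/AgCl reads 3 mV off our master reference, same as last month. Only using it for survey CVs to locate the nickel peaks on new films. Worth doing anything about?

No, carry on using it. A 3 mV offset is normal for Ag/AgCl, and holding the same value for a month is the sign of a healthy electrode. Nickel peaks are tens of millivolts wide and often shift by more than 3 mV between films or with cycling.

Note the offset and keep up the monthly check. If your surveys are in hydroxide, rinse the reference afterward and return it to its KCl storage solution, since long soaks in alkali shorten its life.

If the offset ever passes about 10 mV or wanders during a check, refresh the filling solution and inspect the frit.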